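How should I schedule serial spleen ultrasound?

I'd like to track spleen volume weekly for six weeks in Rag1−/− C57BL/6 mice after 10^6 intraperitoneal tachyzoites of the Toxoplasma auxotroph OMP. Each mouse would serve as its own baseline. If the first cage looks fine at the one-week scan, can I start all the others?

Calling the dose tolerated after one week would miss the deaths, which come at two to three weeks in these mice. OMP multiplies in them without reverting, so even a properly auxotrophic stock would wipe out your later scans.

For a six-week series, switch the strain or lower the dose. Test that choice in about four Rag1−/− mice alongside four wild-type animals, using humane endpoints and observing past day 21, ideally to your last scan date. Reserve the scanner for the remaining cages only after a regimen gets through that period without illness.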